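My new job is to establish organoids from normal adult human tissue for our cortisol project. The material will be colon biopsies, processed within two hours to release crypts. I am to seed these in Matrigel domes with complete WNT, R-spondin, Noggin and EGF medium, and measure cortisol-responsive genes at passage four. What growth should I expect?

Primary adult cells will be immobilised in gel and then passaged, which makes me think about how their organoids arise. If cells divide poorly and must congregate to form one, a gel probably gets in their way. Adult adrenocortical cells are the example I know: they grow adherently in Matrigel and are mostly lost at splitting, so they are grown in suspension, until about passage three.

That difficulty requires a dependence on congregating, however, and my starting material is colonic crypts. These carry self-renewing stem cells, each able to found an organoid where it sits. Domes are the established way to grow them.

I expect the crypts to close into spheres within a few days and keep expanding well past passage four. I will plate in Matrigel as written, feed every two or three days, and split about weekly.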